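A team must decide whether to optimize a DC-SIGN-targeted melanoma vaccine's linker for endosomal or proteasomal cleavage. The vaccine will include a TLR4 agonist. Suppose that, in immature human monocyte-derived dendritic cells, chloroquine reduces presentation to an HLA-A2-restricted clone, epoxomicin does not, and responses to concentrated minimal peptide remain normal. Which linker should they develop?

**1. Does the chloroquine result justify an endosomal linker?**

It doesn't yet. Chloroquine can reduce surface HLA-A2 in these cells without disturbing the peptide control, although evidence is limited to three hours at 25 µM. Whether that reduction impairs presentation is unknown. Stain HLA-A2 and viability against vehicle, matching the assay's dose, timing and activation state.

**2. What if HLA-A2 drops?**

First try a subsaturating peptide dose that matches the vaccine response. If that response survives the drug, favor processing and seek independent confirmation. If it also drops, chloroquine alone cannot identify the route.

**3. Can the team dismiss the proteasome?**

No, because LPS, a TLR4 agonist, can make presentation of a DC-SIGN-targeted antigen proteasome-dependent. Cytosolic export is only one possible reason. Test this vaccine with and without 100 ng/ml LPS, giving 0.25 µM epoxomicin 30 minutes before and throughout a three-hour pulse, then washing before adding T cells. Postpone the linker choice until the activated cells have been tested with HLA-A2, viability and peptide controls.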